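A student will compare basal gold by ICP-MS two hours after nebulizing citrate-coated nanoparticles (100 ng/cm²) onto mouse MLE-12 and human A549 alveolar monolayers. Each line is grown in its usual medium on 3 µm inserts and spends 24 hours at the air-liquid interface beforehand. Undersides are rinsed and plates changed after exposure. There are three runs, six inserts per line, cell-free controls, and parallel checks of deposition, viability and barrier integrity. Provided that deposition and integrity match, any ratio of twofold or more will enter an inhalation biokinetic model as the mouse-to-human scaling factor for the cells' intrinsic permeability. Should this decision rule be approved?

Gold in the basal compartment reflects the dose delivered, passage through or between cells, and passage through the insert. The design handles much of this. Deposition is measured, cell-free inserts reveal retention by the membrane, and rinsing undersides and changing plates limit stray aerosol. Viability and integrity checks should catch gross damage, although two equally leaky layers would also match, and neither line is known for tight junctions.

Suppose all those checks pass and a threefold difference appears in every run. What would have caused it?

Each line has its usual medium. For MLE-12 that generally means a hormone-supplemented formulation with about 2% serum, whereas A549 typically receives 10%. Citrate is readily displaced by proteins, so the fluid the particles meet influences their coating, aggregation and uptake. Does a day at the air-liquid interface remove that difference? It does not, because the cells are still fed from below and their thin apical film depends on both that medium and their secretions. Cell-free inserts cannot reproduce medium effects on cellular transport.

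Need that film even be equally deep on both lines? Each culture has a day to establish its own. A deeper layer would dilute the same deposit and lengthen its path to the cells, which could lower basal gold at two hours without any difference in permeability.

The plan gives no way to infer the depths. As an empirical matter, alveolar lines can differ severalfold, and the deeper-layered culture can pass less gold early yet catch up by 24 hours. The evidence is thin, and depth is a plausible but unproven cause.

The rule should not be approved. The student should pipette the surface liquid from about ten unrinsed spare inserts per line at exposure time. Depth in micrometers is ten times the volume in microliters divided by the area in square centimeters, although in practice layers below about 10 µm need confocal imaging. Basal medium, apical rinses and cells should also be assayed separately at 2 and 24 hours. If depths differ or the gap closes, the early ratio stays out of the model until retested at equal depth.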